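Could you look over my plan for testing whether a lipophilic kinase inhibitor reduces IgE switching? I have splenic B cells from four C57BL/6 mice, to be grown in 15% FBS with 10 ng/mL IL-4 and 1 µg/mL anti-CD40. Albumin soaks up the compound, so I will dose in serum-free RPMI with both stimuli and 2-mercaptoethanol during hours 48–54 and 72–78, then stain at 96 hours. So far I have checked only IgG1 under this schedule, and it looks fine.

IgE switching in these cultures depends partly on glucocorticoids supplied by FBS. Your two dosing windows remove them long enough to lower IgE while barely touching IgG1, so your check cannot validate the medium. The essential change is to put steroid into both windows.

1. Start with 100 ng/mL corticosterone (about 290 nM) or dexamethasone (about 255 nM). During the windows, 5 ng/mL IL-4 and 0.5 µg/mL anti-CD40 suffice. Wash afterward and restore serum medium.

2. Avoid B-27 here. It contains corticosterone and rescues IgE, but also brings back albumin. Do not count on defined lipids, progesterone or triiodothyronine as replacements.

3. Before using inhibitor, divide each mouse's cells among continuous serum, unsupplemented windows and windows with several steroid doses, such as 30, 100 and 300 ng/mL. Match washes and solvent throughout.

4. At 96 hours, apply 0.1% trypsin for one minute to remove receptor-bound IgE. Quench with cold serum, fix, permeabilize and stain for both isotypes.

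5. Use the IgE-positive percentages to calculate recovery = (supplemented − unsupplemented) / (continuous serum − unsupplemented). Take the dose nearest one. More steroid can push IgE above baseline, and dexamethasone can slightly raise IgG1 and favor plasmablast-like gene expression.

6. Confirm the cause by pulsing cells in complete medium with a nontoxic dose of the receptor antagonist mifepristone. IgE should drop while IgG1 holds. Dexamethasone should also selectively increase epsilon germline transcripts.

7. Run inhibitor and vehicle with the same chosen steroid dose. Add a steroid-free pair if you want the mechanism, because your compound could block the steroid's contribution, as IκB kinase inhibition does.

The starting dose works in mouse cultures with 15% serum but has not been optimized, so let your titration decide. Keep to one FBS lot, since differences between lots are plausible, though untested.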